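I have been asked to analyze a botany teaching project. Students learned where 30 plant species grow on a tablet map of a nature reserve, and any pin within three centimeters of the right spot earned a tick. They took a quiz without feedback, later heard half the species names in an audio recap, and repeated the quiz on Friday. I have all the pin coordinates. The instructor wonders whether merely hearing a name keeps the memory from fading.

Above all, I need to measure from each Friday pin to that student's first quiz pin: drift = sqrt((x2 − x1)² + (y2 − y1)²). With ticks so easily earned, students will have kept their own slightly misplaced sites, and a spoken name could hardly correct those. A pin can circle the true site without its error changing, so even baseline-adjusted error could miss the fading.

I'll declare drift primary and report distance from the true site beside it, since steady pins can still be wrong.

My reference pins must be real memories. I'll drop those with errors over two standard deviations above the student's mean, then match recapped and omitted species on initial error. With conditions pooled, most students should show less drift than Friday error. Otherwise I'll fall back on error.

Then I'll test each student's omitted-minus-recapped mean drift against zero across the class, and check for wild guesses with a Gaussian-plus-uniform mixture around each reference point. Better sensitivity isn't firmly established, so I'd compare the two effects directly before claiming it.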